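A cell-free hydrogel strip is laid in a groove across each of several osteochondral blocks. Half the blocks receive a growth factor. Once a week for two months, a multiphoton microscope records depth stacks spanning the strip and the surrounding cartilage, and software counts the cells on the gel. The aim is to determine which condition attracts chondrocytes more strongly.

A chondrocyte must escape its matrix before reaching the gel. Roughly, then:

Count = cells released × fraction arriving × subsequent multiplication.

Attraction raises the second term, while surface erosion apparently raises the first. A protective factor can therefore lower counts even while attracting cells.

To approximate equal release, grade the articular surface in every counted stack, from 0 (smooth) to 3 (lost). Compare blocks at similar grades and weeks, alongside the unadjusted comparison. Without overlapping grades, the terms remain inseparable.

This adjustment is unvalidated and laboratories' findings conflict, so plot your own counts against erosion.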